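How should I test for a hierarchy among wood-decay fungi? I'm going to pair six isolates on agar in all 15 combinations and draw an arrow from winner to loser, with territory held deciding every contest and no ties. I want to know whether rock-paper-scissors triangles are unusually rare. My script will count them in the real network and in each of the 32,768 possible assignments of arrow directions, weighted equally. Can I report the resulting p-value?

Treating that p-value as a shaky simulation estimate would be a mistake, because yours is exact.

Motif results can vary greatly between runs when transcription factor networks are compared with a sample generated by edge switching. You visit every possible network once, so there is no sampling variation. Count and concentration can also disagree when the total of connected subgraphs changes between networks. All your pairs are joined, giving 20 connected trios every time, so both statistics yield the same test.

For each network, record each isolate's number of wins, w. The number of cyclic triangles is 20 − Σ w(w − 1)/2, summing over the six isolates. Count the assignments with as few cycles as you observe, or fewer, and divide by 32,768. The chance expectation is five cycles, since a quarter of a trio's orientations are cyclic.

Run the script once and report the observed count, the expectation of five and the exact one-sided p-value. If it is below your chosen threshold, conclude that the fungi are more hierarchical than coin-flip contests predict.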